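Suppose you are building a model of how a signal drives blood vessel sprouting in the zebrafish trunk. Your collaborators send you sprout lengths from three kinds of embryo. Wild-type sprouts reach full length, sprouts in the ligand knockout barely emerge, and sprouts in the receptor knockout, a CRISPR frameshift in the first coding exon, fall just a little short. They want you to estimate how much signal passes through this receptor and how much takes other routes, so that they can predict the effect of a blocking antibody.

You will be tempted to set receptor activity to zero in that mutant and assign all the remaining growth to other routes. But who measured the zero? Sequencing shows a frameshift. It does not show that the cell cannot start translation farther along, or make an isoform without that exon. If some working receptor survives, your model invents a bypass and predicts that a good antibody will do little.

So before fitting, ask for a blot at the sprouting stage, with wild type, any confirmed null, and an antibody that can see the shorter products. Transcript levels will not do. If doubt remains, ask for a coding deletion with verified protein loss.

Have that line scored alongside the original three, counting affected embryos as well as measuring sprouts. Confirm with another vessel marker and a second null.

Now you can choose a model. If the deletion looks like the ligand knockout, these data require no bypass, although a co-receptor is still possible. If it is milder, another route deserves testing. And please don't borrow a correction factor from another gene. There is too little evidence to say how much a leaky allele typically hides, so you have to measure yours.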